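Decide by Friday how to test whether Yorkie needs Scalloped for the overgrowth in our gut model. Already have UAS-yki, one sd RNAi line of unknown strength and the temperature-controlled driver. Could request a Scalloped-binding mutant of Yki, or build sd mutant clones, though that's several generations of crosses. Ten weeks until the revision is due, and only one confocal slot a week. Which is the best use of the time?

I'll use the sd RNAi with UAS-yki, since that tests the need for Scalloped directly and can give an answer within ten weeks. Clones would leave too little time for a repeat. The binding mutant is only supporting evidence, because an inactive mutant could also have lost another partner that uses the same surface. That may happen with mammalian YAP S94A and SRF, though I don't know whether Yki behaves similarly.

This week I'll start combining the stocks and order a second, nonoverlapping RNAi line. Meanwhile, I'll test mine with a wing driver, where good knockdown should shrink the wing, and then confirm it in the gut with a target reporter or qPCR on sorted cells.

I need driver alone, RNAi alone, yki plus a neutral RNAi, and yki plus sd RNAi, so that Gal4 dilution can't masquerade as suppression. I'll raise them at 18°C, allowing about three weeks per generation, and shift young adult females to 29°C for five to seven days. Building the stock at 25°C saves time, provided Gal80ts or the absence of the driver keeps yki off.

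Counting phospho-histone H3 cells in 15 to 20 midguts per genotype on a widefield microscope saves the confocal for representative images. Staggered crosses should give three replicates by week eight or nine.

Suppression by both lines would answer the reviewers. Undiminished overgrowth while Scalloped targets fall would argue against a requirement, even if the mutant were inactive. If targets stay high, the test is uninformative, and I'll strengthen the knockdown with UAS-Dicer-2 or both lines together. Clones only become worthwhile if someone can send ready-made MARCM stocks.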